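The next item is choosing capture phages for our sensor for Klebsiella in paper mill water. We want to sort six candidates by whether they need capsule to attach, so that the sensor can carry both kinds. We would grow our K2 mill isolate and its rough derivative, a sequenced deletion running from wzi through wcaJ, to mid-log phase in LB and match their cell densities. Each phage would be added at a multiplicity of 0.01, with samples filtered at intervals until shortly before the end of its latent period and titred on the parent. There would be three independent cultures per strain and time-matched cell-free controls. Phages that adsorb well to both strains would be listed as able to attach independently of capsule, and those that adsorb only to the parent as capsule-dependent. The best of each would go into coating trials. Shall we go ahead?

At mid-log we should have around 10^8 cells per milliliter, and a reasonably good phage, adsorbing at about 2 × 10^-9 milliliters per minute, would lose roughly 85 percent of its free particles in ten minutes. That fits within a typical latent period. One ten times slower might look negative, but it would probably make a poor capture phage anyway. Starting near 10^6 phage per milliliter leaves plenty to count, and one phage per hundred cells cannot saturate the receptors.

Could something else move the titres? Progeny should not appear before we stop sampling, and the time-matched cell-free controls cover decay and losses on filters. Titring everything on the parent keeps plating efficiency constant. Shed capsule might inactivate some phage in the parent cultures, but that would still reflect an interaction with capsule, and it could not produce adsorption to the rough strain.

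The deletion matters more, because losing O antigen too would make an LPS-binding phage look capsule-dependent. However, wzi through wcaJ lies within the capsule locus, sparing the downstream ugd gene and the O-antigen cluster. It is sequenced and cannot realistically revert. Secondary surface changes are possible, though unlikely to abolish attachment, and even a twofold error in matching rough and mucoid cells would only shift rates twofold.

We might find a phage that binds the rough strain much better because capsule hides its receptor. Our rule already keeps that one off the list, appropriately for a sensor that must catch encapsulated cells. A phage binding both might still use capsule when available, but we claim only that it can attach without it. Whether it works immobilized in mill water is a question for the coating trials.

Yes, let's go ahead as planned.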